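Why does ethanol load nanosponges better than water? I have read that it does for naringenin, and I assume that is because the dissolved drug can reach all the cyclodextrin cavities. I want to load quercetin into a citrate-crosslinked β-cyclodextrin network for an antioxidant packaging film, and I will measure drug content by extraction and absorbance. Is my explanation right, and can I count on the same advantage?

The effect is real for naringenin in carbonate- or citrate-crosslinked hydroxypropyl-β-cyclodextrin. An ethanol soak followed by filtration gives roughly tenfold the loading of a freeze-dried aqueous supernatant. Your explanation is only one possibility, however. Filtration saves the bulk polymer along with any drug solution that dries on it, while a supernatant contains only what stays suspended, and that could account for much of the gap. Nor is it established that the drug occupies the cavities.

For quercetin and your network, run both solvents. Begin with a speck of polymer in ethanol to see that it does not go sticky. If it passes, load one sample from an ethanol solution and another in water, confining the undissolved quercetin to a dialysis bag. Continue until loading plateaus, then recover all the polymer by one identical procedure, so that recovery cannot decide the contest. Assay both powders and check for crystals or a release burst, which point to loosely held drug.

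Choose ethanol if it loads more and shows neither sign. If water matches it, use water and harvest all the polymer.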